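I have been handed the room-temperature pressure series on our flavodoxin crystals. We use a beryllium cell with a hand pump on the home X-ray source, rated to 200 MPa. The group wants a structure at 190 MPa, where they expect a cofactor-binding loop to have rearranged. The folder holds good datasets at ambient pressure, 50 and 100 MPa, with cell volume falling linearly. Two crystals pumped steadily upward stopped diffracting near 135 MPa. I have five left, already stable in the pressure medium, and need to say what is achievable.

A quick report would call 135 MPa the limit of these crystals, when it may only be the limit of steady pumping. If molecules switch conformation at different times, the mixture could destroy lattice order. Switching together is thought to be slow, and I see no reason for the cell's material to change that.

My instinct is to wait at 190 MPa, but by then the order may be gone. I will put the long wait well below the failure point.

Two-thirds of 135 is 90 MPa, within the linear range. I will hold a fresh crystal there for 12–16 hours and keep it even if the spots weaken. Next morning I will recheck the pressure, climb in two 50 MPa steps 5–10 minutes apart, and collect once pressure and cell dimensions settle. A break in volume against pressure would support a transition.

The evidence comes from one protein, so the fraction and pace are guesses. If this crystal fails, I will try a longer hold or another holding pressure. Neither is likely to rescue a conformer that cannot fit the lattice.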